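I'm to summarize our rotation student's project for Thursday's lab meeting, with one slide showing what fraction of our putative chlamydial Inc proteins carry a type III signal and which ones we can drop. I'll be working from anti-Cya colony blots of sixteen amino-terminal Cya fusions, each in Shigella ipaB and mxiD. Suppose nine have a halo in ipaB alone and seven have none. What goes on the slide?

A halo forms when exported fusion is caught on the membrane, but many secreted Inc fusions leave none. Most halo-negative ones prove secreted in broth, so nine is only a minimum. All seven need growing in liquid in both strains, with pellets and concentrated supernatants blotted for Cya, CRP for lysis, and IpaD for working secretion. I'll count clear ipaB-only release relative to expression, discounting a trace of a very abundant fusion. The slide will read "nine positive, seven awaiting liquid assay," and we'll drop nothing yet.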